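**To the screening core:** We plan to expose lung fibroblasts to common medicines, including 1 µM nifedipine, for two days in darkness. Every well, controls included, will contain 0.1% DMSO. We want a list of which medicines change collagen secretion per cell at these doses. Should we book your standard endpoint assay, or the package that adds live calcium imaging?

**Reply:** Solvent effects are the usual concern, but your matched DMSO covers them.

A drug-minus-control difference bundles together everything the compound does, which causes trouble once it is attributed to one target. Nifedipine may itself raise calcium in lung fibroblasts, so its effects cannot simply be read as evidence for L-type channels.

Your list makes no such attribution. A calcium rise may well occur, but if it changes collagen secretion, that is a real effect of the medicine and belongs in your result. Imaging could neither add an entry nor remove one.

Book the endpoint assay. Normalise collagen to cell number, compare with same-plate vehicle wells across independent cultures, and report each medicine's effect at the dose tested.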